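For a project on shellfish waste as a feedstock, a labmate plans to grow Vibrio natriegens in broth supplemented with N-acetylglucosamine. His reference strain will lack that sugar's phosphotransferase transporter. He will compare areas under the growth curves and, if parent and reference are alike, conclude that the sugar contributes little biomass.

Matching curves can arise when neither strain feeds on a sugar, or when both do. E. coli PBIO729 still grows on 1% sorbose without the transporter genes sorAM. Whether or not other transporters are responsible, deleting the reductase gene sorE stops that growth, at the price of sorbose sensitivity.

He should first give both Vibrio strains about 72 hours in minimal medium with N-acetylglucosamine, glucose or no carbon. If his reference shows no use, it stays. Otherwise he should try deleting the deacetylase gene nagA, retest, complement, and measure inhibition separately in broth with and without the sugar.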